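After a brief pulse of dihydroartemisinin, more young malaria parasites may stain for Pfs16, an early marker of sexual development. Days later, there may be no extra sexual forms. The drug possibly activates some genes without launching the whole programme. In general, counting those that pass an early milestone overestimates how many finish.

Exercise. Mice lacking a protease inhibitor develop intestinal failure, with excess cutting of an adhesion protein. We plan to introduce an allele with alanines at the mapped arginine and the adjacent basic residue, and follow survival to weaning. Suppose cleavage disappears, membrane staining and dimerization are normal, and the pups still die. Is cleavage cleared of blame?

Solution. The argument takes intermediate signs as proof of a working product, although failure can lie beyond them. Staining and dimerization correspond to Pfs16, and a sealed gut to the developed parasite. If the edited protein cannot support that seal, it causes intestinal failure itself, concealing any rescue. We could wrongly acquit cleavage.

For this protein the double change can be null-like, for unsettled reasons, and offers little extra protection. Replace only the mapped P1 arginine with glutamine. Assess survival, histology and permeability in otherwise normal homozygotes beside wild-type, substrate-knockout and protease-knockout mice. Resembling the protease knockout suggests that normal cutting is needed, while resembling the substrate knockout disqualifies the allele. With an acceptable allele, score rescue at about five days, before its own defects emerge.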